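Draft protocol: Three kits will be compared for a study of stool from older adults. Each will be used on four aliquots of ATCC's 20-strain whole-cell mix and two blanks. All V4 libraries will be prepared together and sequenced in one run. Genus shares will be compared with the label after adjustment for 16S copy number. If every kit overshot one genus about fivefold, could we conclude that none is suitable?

Comments: Run-to-run variation is the usual objection to a kit comparison, but these libraries share one preparation and one run.

More important is that the kits vary while the test material never does. Anything unusual about a material held constant appears in every arm, and replication only measures it more precisely.

The constant here is a mix in which Bacillus can rise from a nominal 6% to over 30%, even with kits that recover other mocks well. This is unexplained. The overshoot you describe could thus lead you to discard three usable kits.

A miss on one whole-cell product may say more about that product than about extraction, so amend the draft as follows.

1. Extract a second supplier's whole-cell mock with every kit, at least in duplicate.
2. Sequence a matching DNA standard, aiming for agreement within about 1.5-fold.
3. Tabulate observed-to-expected ratios by genus for each kit and mock, taking threefold as a rough limit.
4. If everything fails, investigate the shared steps.
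5. If all kits severely distort one mock alike but recover the other, report both and rank only on the one recovered.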